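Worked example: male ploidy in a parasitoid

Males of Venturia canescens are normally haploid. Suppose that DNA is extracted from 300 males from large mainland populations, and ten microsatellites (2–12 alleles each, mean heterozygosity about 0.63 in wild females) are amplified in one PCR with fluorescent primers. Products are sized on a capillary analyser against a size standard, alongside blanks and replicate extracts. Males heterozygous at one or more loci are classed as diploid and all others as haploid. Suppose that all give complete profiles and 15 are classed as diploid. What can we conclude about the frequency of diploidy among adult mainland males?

I start with what scoring ploidy by heterozygosity relies on. It works in sexual, reasonably outbred Hymenoptera because a diploid almost always carries two alleles at some marker, while a haploid carries only one at each. Do these wasps have enough variation for that?

My main concern is that diploid males arise through homozygosity at the sex locus, so they come disproportionately from related parents and might be homozygous at every marker too. With heterozygosity of 0.63 and roughly independent loci, an outbred diploid has about a 0.37 to the tenth power chance of escaping detection, or 1 in 20,000. A brother–sister mating cuts heterozygosity by a quarter, to about 0.47, which raises that chance to roughly 0.2%. Unequal heterozygosity among loci does not worsen this at the same mean, and losing one marker to linkage with the sex locus would only about double it. To lose even one diploid alongside the 15 found, I would need a miss rate near 6%. That takes several successive generations of close inbreeding, which is unlikely to be typical of large mainland populations. The species also has asexual lineages, but these produce daughters and should contribute essentially nothing to a male sample.

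I also wonder whether stutter or mixed DNA could make haploids look heterozygous. A true diploid should typically show two alleles at around five or six loci, which stutter would not mimic, and the blanks and replicate extracts address contamination. I would only look again at a male whose call rested on a single locus.

I conclude that about 5% of adult males in the sampled mainland populations are diploid, with a 95% interval of roughly 3–8%. Undetected homozygous diploids are negligible beside that sampling uncertainty. The figure applies to adults, and the proportion among male eggs could be higher if diploids survive less well.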